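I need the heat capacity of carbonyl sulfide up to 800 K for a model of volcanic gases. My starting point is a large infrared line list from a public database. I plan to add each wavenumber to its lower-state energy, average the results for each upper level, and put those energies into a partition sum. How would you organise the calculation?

Secure the level identities first. Otherwise correct records can carry wrong P/Q/R letters in large numbers, so your averages could blend different upper J values and feed false energies into the sum. Find each record in the database's source list through its lower-state assignment, wavenumber and intensity alone. When labels conflict, adopt the allowed upper J and parity whose trusted energy matches your computed one. Then average the empirical lines and sum over distinct levels. This problem is established for just one isotopologue of another molecule, so let your own conflict rate decide whether repairs are needed.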